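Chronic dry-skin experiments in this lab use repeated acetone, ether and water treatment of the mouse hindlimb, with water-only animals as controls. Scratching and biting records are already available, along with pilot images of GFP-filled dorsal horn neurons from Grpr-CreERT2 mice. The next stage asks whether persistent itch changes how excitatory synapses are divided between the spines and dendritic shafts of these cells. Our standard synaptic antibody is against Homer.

Many excitatory synapses on GRPR neurons show little or no Homer staining, even when adjacent synapses are bright and Homer1 mRNA is normal. Spines often appear empty, which could distort a spine-to-shaft comparison.

1. Deliver AAV9-hSyn-flex-PSD95-tagRFP (about 5 × 10⁹ genome copies) with AAV8-CAG-flex-GFP (2.6 × 10⁸) in each 300 nl lumbar injection. The tag reveals sites that Homer misses, while the fill distinguishes spines from shafts.
2. Administer tamoxifen four to five days after surgery to activate CreERT2. Fix both groups at about 18 days to match expression time.
3. Image dendrites containing both labels at 0.3–0.5 µm steps. Cells lacking the tag vector would falsely appear to have no synapses.
4. Assign each tagRFP punctum to a spine or shaft, blind to treatment to prevent bias. For each mouse, divide spine puncta by all puncta.
5. Confirm apposition to glutamatergic boutons and check spine density against fill-only mice, because PSD95 overexpression can change synapse size and number. Report results as proportions of labelled synapses, since complete labelling is unproven.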